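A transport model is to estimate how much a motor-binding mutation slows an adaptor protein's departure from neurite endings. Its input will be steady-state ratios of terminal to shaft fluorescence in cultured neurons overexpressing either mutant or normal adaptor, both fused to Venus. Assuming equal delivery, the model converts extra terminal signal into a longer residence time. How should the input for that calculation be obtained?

Write each log ratio as the sum of a protein term, a tag term and their interaction. Subtracting normal from mutant cancels the shared tag term but leaves the interaction difference, which replication cannot remove. Such dependence occurs with a ciliary kinase; neurons need their own test.

Therefore, repeat the subtraction with an unrelated monomeric tag on both adaptors, matching construct design and expression and confirming normal function. Disagreement identifies no correct input, so try staining untagged mutant against antigen-free controls. Fit residence times only to accumulation that both tags support.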